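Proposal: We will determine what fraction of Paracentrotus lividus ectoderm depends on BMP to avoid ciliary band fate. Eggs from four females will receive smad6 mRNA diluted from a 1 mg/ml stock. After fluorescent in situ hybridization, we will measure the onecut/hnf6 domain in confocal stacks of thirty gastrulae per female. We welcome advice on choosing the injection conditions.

Review: The calculation assigns a treatment's entire effect to its nominal target. If a connected process changes too, its contribution gets counted in the total. Botanists face this ambiguity with iodide, which removes peroxide from petals but also, for reasons unknown, raises the superoxide signal, so either change might explain a phenotype.

Here the connected process is Nodal signalling, which represses band fate ventrally. Inhibiting it would add the whole ventral territory to your BMP-dependent fraction.

Smad6 spares Nodal responses only at low doses. Expect dorsal expansion of onecut/hnf6 below about 180 µg/ml, but ectoderm-wide staining above about 220, probably because Nodal uses related Smad machinery. Please calibrate each mRNA preparation at, say, 120, 160, 200 and 280 µg/ml, holding volume constant. Include msx, but do not rely on it alone, since blocking either pathway removes it. Add chordin staining at swimming blastula, and measure domains only at a dose that suppresses msx while retaining this direct Nodal target.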